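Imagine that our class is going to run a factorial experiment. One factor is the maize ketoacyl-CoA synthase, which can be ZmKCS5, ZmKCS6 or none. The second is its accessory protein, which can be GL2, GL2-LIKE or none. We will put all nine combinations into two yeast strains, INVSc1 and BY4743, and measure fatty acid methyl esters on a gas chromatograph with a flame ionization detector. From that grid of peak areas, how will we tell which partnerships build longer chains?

Your biggest decision is one that every square of the grid shares, namely how you express the genes. Many of you would reach for the GAL1 promoter and two days in galactose. Do that in INVSc1 and the pairs give you about twice as much very long chain fatty acid, with nothing past 28:0, where yeast stops anyway. You would tell me that the accessory proteins have no effect on length. But give those pairs the GPD promoter and three days in glucose, and they make 30:0. They do so in both of our strains.

Is that down to the promoter? Perhaps, though it could also be the sugar or the third day. We will adopt all three, which works whichever one matters.

So first, clone each gene behind GPD on a high-copy plasmid. Wherever the grid says none, use the matching empty vector. That gives you your empty-vector and single-gene controls.

Second, transform the two diploids with their own elongases intact. You may be tempted to tidy the background by using a haploid without ELO3, but these pairs give no extension there, even with GPD.

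Third, grow every culture in selective glucose medium at 30°C, and harvest at 72 hours.

Fourth, prepare methyl esters from equal amounts of cells, with an internal standard. Our detector tells us nothing about identity, so run authentic standards to fix the retention times. Also spike a trace of 30:0 into a spare control sample and make sure you can see it.

Fifth, fill in two separate grids, one for the total amount and one for the longest chain.

Finally, take the second grid and compare each pair with its synthase alone, its accessory protein alone and the empty vectors, all in the same host. Wherever only the pair reaches 30:0, mark that partnership as one that extends chains.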